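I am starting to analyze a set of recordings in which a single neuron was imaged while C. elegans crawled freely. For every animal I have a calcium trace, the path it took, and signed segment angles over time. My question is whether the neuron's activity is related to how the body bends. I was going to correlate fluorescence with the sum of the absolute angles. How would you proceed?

Separate undulation from turning before you test anything. One commonly rises as the other falls, leaving your sum nearly unchanged, and analyses of side or phase may miss this too.

Fit principal components to pooled wild-type postures spanning travel and turns, and reuse them throughout. Each frame's reconstruction from the first two is undulation, and the full residual is turning. Add up absolute segment values for each, and separately for the original posture.

Expect four components to cover around 85% of variance or better. Undulation should show travelling waves that quicken with speed, and turning should follow path curvature. Screen large residuals for tracking mistakes.

Now align all three amplitudes to calcium peaks during forward crawling and average them, however weak the correlations. Try comparison windows of one to two seconds, and handle stops and reversals separately.

The neural precedent is a single cell, so verify effects across worms, with shifted traces and with a calcium-insensitive reporter. Opposing changes amount to one association, which could reflect command or feedback. Both modes may also stay level.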